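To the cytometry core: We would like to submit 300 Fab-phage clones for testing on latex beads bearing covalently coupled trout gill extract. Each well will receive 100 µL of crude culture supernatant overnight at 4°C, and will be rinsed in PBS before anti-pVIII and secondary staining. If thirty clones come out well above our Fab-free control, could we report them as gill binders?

Loss of extract overnight is the usual concern, but your covalent coupling takes care of that. I am more interested in your loading by volume, which leaves the dose unknown. Incidental adsorption grows with dose, and a label that recognises every particle cannot tell it from recognition of a target.

Here the dose is whatever each culture produced, and the label sees the coat of every phage. Your thirty could include cultures that simply outproduced the control, so calling them all binders would risk an overcount.

Postponing the first rinse may help. On magnetic extract beads with scFv phage, staining while unbound phage are still present can give lower background that depends less on titre, and binders remain detectable. Spare antibody is probably captured in solution and discarded with those phage. We can only suspect that latex will behave alike.

Please send Fab-free phage at 10^8, 10^9 and 10^10/mL, extending that range if your yields require it, and a known binder if available. We will compare your procedure with adding 1 µg/mL anti-pVIII directly to the bead and phage mixture for an hour, then washing. We will screen by whichever gives the steadier baseline while retaining the positive, and you should titre the resulting candidates and test them on gill sections before reporting them.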